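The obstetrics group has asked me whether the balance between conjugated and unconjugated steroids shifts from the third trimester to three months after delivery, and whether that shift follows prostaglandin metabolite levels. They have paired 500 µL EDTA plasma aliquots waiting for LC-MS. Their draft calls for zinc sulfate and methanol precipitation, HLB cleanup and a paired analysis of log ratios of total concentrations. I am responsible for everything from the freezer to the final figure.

These ratios come from whatever stays dissolved when plasma protein is precipitated. Bound steroid can sink with the pellet, and pregnancy raises binding globulins, so unequal losses could resemble a metabolic shift. Labeled standards may not fully mimic native binding.

I'll therefore put a proteinase K digestion ahead of precipitation. Acidifying with phosphoric acid could cost me recovery instead.

Once standards are mixed in, each aliquot gets enzyme to 0.4 mg/mL and CaCl2 to 5 mM, with 15 minutes of vigorous shaking at 37 °C. Only then will I add 250 µL of 0.1 M ZnSO4 and 500 µL of chilled methanol, shake and spin cold. Adding 450 µL of water to 750 µL of supernatant brings methanol near 25%, ready for HLB.

Release from protein is only the probable mechanism, and the evidence is slim. Before calculating ratios, I'll compare native yields with and without digestion in separate pregnancy and postpartum pools, confirm that they level off with digestion time, and run an enzyme blank.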